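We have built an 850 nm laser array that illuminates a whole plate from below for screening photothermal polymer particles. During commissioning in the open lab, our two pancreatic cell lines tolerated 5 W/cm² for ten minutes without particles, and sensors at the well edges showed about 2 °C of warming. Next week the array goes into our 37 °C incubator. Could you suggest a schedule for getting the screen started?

Reserve the first week for finding a new irradiance, because your commissioning value is likely to injure cells in the incubator. Their limit could end up at a fifth to a third of it. Edge sensors may underread the illuminated layer, so thermal doses derived from them can wrongly indicate safety when there are 15 fewer degrees of headroom. That fraction has not been validated for arrays, so check it as follows.

On day one, equilibrate particle-free plates of both lines in the incubator at screening volume. Apply 0, 0.5, 1, 1.5, 2 and 2.5 W/cm² for ten minutes. Keep the tenfold reduction, as it may be your only harmless exposure.

On day two, express metabolic signal relative to unlit wells with identical incubation, subtracting blanks from both. Add cell counts and a dead-cell dye.

Repeat twice, then fix the output below where the weaker line begins declining, with viability of at least 90%.

In week two, determine nontoxic polymer doses, load and rinse. Screen with untreated, polymer-only and light-only wells on every plate.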